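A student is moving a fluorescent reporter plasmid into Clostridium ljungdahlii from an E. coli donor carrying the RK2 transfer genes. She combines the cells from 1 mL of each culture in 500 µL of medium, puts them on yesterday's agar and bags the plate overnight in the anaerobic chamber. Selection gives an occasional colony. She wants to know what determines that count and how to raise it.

Expected colonies equal recipients multiplied by transfer frequency and the fraction recovered. Frequency is at best around a few per million, so harvest 40 mL of each partner at OD600 0.2–0.3, giving fortyfold more recipients. Frequency itself depends on sustained contact, which water probably disrupts. Therefore, concentrate everything into about 100 µL and spread it on anaerobic agar previously dried, unsealed, for one to two days at 37 °C. Incubate anaerobically, unbagged, for 12–20 hours, letting the mixture dry completely. Evidence for drying is limited, so check its benefit against fresh plates.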